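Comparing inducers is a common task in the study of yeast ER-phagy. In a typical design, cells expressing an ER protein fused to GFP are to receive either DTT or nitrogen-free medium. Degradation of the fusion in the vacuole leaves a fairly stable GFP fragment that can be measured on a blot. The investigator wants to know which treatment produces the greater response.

Cleavage alone gives an unsafe ranking because it combines transport with proteolysis. In fission yeast, 10 mM DTT can produce less cleavage than starvation but more autophagosomes holding membrane, although support is limited to one comparison without matched strains or times. The first ranking to try is vacuolar delivery. Reserve autophagosome counts for capture in fission yeast, since DTT sends budding yeast ER directly into vacuoles. Image and blot the same cultures at 12 and 24 hours, and order the treatments by the proportion of GFP within vacuoles marked by Cpy1-mCherry.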